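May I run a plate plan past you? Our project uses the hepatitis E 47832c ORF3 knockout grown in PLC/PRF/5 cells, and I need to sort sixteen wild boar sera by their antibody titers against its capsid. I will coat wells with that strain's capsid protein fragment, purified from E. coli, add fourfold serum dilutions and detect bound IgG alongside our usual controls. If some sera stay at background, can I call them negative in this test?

Your antigen is purified bacterial recombinant protein, so it has never budded from a cell or acquired a quasi-envelope. False negatives from shielding arise when sera are tested against virus particles in PLC/PRF/5 supernatant, which remain wrapped in membrane even without ORF3. None of that material enters your wells, and the antibodies have direct access to the coated protein. Coat, block and develop the plates in your normal way. Rank the sera by endpoint dilution, and report those below your usual cutoff as negative for IgG binding to this fragment.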